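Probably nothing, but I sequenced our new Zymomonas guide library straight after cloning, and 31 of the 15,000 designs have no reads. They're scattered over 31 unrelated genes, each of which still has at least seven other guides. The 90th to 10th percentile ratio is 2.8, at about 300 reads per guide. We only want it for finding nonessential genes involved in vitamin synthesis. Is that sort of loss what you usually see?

Yes, that's normal, and it's a good library. You have 99.8% of the designs, and a 90th to 10th percentile ratio of 2.8 is comfortably inside the usual limit of about 10.

At 300 reads per guide, those 31 are probably absent or very rare, most likely through synthesis or cloning losses. If you're curious, check whether they contain your cloning enzyme's site, including across the junctions. With at least seven other guides for each affected gene, I wouldn't reorder them or sequence deeper.

Transfer into Zymomonas is the likelier bottleneck. Aim for at least 100 independent transconjugants or transformants per guide, about 1.5 million in total, and freeze plenty of single-use aliquots. Sequence that pool as your starting reference, and carry at least 15 million cells through each passage.

For the screen, wash the cells and compare defined medium with and without each vitamin. Allow roughly 10 to 15 doublings, since carryover and internal stores can hide a requirement early on. Keep pantothenate in the base medium, as commonly used strains need it.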